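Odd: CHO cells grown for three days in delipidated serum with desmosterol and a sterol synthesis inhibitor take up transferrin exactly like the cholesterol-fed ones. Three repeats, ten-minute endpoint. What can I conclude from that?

You can conclude that the treatment makes no detectable difference to ten-minute transferrin uptake, but not yet that desmosterol can replace cholesterol. I'd consider three explanations, in this order.

1. The cells may still contain plenty of cholesterol. DHCR24 converts desmosterol to cholesterol, so with a statin or another upstream inhibitor, your supplement simply becomes cholesterol. You need a DHCR24 inhibitor such as SH42 (titrate around 1 µM) or a DHCR24 knockout. Triparanol also works but is less selective. Even with conversion blocked, cholesterol remains from the starting cells and the serum, so you may need another passage or better delipidation.

2. Desmosterol may really do the job. That would be unsurprising, since the two sterols behave similarly in membranes and some cell lines grow with desmosterol as their main sterol. Transferrin uptake also tolerates modest sterol changes.

3. The endpoint may hide a rate difference. Recycling has begun by ten minutes, and extra receptors can offset slower internalisation. Serum-starve for 30 minutes, add labelled transferrin at about 10 µg/mL, and sample at 2, 4, 6 and 10 minutes at 37 °C. Chill, acid-wash and normalise to surface binding measured on ice.

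The quickest way to narrow this down is GC-MS of the sterols from a well-washed parallel dish, with an internal standard and a sample of your serum. Measure total sterol per milligram of protein as well as composition. I'd want about 90% desmosterol before calling it a replacement.

In the next uptake run, include inhibitor without added sterol, and give the cholesterol-fed cells the same inhibitor and carrier. Also treat one set with 10 mM methyl-beta-cyclodextrin for 30 minutes without serum, to show that your assay detects sterol loss. If replacement stays poor, use that depletion followed by an hour of refilling with cyclodextrin-bound desmosterol or cholesterol.

If replacement is confirmed and the initial rates match, you can say that desmosterol supports transferrin endocytosis in these cells.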